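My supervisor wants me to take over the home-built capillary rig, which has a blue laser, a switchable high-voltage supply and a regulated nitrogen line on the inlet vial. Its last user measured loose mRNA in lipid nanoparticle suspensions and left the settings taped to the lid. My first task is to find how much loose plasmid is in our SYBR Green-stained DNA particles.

Those taped settings won't carry over, because with positive voltage and pressure, plasmid arrives alongside the particles, which also light up. I'll coat the wall with a dynamic neutral coating to quiet electroosmotic flow and switch the supply to negative, so that loose DNA leads by a clear margin. I'll try −10 kV and 0.6 psi toward the detector first. Those numbers suit a 40 cm, 50 µm capillary and are untested here, so I may need to rebalance them. I'll trust the first peak once added plasmid raises it proportionally.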